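Staining sections of embryonic mouse brain is meant to show how many macrophages line its fluid cavities. These immune cells cling to an open surface, however, and preparation displaces them, so counts read low unless slices are first covered in agarose. Preserving a specimen can remove whatever sits exposed on it.

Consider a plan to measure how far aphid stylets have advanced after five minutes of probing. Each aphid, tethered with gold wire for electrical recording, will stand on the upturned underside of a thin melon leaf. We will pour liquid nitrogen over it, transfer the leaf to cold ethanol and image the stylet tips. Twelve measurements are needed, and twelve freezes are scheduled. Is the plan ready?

Here too, something perched on a surface must stay put while liquid moves past, and a grip sufficient at rest may fail. The aphid corresponds to the macrophage, and the pour to tissue preparation. The stream tends to knock the insect off and extract its stylets, leaving too few tips to measure.

The plan needs changing. A probing aphid cannot be embedded, but the leaf can shield it. Mount leaf and tether on one rotatable holder, let the aphid grip, and turn it gently to hang underneath. At five minutes, pour onto the opposite face and immediately cover with powdered dry ice. Even then, stylets remain in only one attempt in two or three, so schedule 24 to 36 freezes, plus extras for dissection losses.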